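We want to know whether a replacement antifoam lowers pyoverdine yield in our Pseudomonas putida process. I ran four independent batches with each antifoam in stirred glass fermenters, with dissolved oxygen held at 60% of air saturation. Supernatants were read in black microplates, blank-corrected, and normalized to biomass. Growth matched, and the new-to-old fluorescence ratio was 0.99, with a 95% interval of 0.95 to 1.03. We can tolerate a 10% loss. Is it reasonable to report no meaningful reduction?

Pyoverdine output depends partly on the oxygen available while cells grow. That is why negatives from cultures grown in microplates deserve a retest in well-aerated flasks: oxygen-starved controls may make so little that inhibition goes unseen. Your cells grew at a controlled 60% of air saturation, and the microplate served only for measurement, so that concern does not apply. Read the interval as usual. It allows a loss of about 5% at most, inside your tolerance. Report no meaningful reduction under these fermenter conditions.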